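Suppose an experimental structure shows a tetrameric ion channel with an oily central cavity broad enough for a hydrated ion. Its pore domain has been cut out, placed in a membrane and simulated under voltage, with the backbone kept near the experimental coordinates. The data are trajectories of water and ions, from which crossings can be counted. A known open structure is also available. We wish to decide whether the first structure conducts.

A trajectory samples only the shapes that its energy function permits. A harmonic restraint of stiffness k limits displacement along each axis to roughly √(RT/k), or 0.05 nm at 1000 kJ/mol/nm². Drying a hydrophobic cavity can require the inner helices to approach and turn, moving several times that far. Since ions need water to cross, restraints favor conduction even with mobile side chains. It follows that the backbone must be freed before current is measured, with both structures treated alike.

1. Drying is informative only from a wet start, so minimize and equilibrate for about 50 ns with the backbone restrained at that stiffness.
2. Relaxation takes time, so remove all protein position restraints and simulate at least 200 ns at zero voltage. Extend until cavity water, opposing inner-helix Cα distances, lining side-chain orientations and hinge hydrogen bonds plateau.
3. Crossings are infrequent, so run five to ten unrestrained replicas of about 1 µs at 300 mV in 1 M KCl. A box of height Lz needs the field E = V/Lz. Then N net crossings of charge e in time t give I = Ne/t.
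4. Freedom also permits damage, so require any compaction to be modest, reproducible and absent from the control, with the tetramer intact.
5. Invading lipids can mimic closure. If they enter, report it and add cavity dummy atoms that weakly repel only tail carbons. Verify hydration and current against unmodified replicas that lipids never entered.
6. Infer non-conduction when hydration and current both lie far below the control, even if half or more of bulk water density remains. Confirm similar hydration at 150 mV and 0.15 M salt.

Report deposited and relaxed conformations separately. The evidence covers few channels, and an optional repeat with restrained inner helices measures the effect in yours. This reasoning does not establish the physiological closed state or exclude a filter or bundle-crossing gate.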